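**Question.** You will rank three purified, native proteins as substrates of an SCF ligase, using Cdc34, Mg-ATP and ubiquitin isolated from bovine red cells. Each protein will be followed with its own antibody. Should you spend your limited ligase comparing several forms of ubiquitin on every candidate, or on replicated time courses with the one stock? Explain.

**Model answer.** One reagent serves several partners here. That can bias a comparison if the reagent bears an attachment that impedes some partners more than others. His6-ubiquitin, for example, can depress modification of one SCF substrate without affecting another, making a good substrate seem poor.

Such bias requires an attachment. Ubiquitin from red cells is the natural, untagged protein, and is itself the reference against which tagged forms would be judged. Testing other forms would add nothing to this ranking.

Choose the replicated time courses. Give every candidate 75 µM of the same stock, sample at 0, 2, 5, 15, 45 and 90 minutes, and rank by initial ligase-dependent depletion of unmodified substrate.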